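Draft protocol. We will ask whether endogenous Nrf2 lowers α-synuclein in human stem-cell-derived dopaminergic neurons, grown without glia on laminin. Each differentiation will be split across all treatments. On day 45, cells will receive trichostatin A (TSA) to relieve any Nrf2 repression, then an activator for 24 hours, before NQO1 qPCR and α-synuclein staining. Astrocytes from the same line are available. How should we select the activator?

Comments. Batch variation is the customary objection, but splitting every differentiation across treatments deals with it.

I am more concerned that a reactive chemical will be used to test a defence against chemical damage. When a tool inflicts some of the injury that its target relieves, the endpoint records only the balance, and a useful pathway can look useless.

Most common Nrf2 activators are electrophiles or give rise to them, and oxidative stress encourages α-synuclein to aggregate. You could therefore see NQO1 rise, find no fall in staining, and wrongly dismiss Nrf2.

In de-repressed mouse cortical neurons, tBHQ can induce Nrf2 targets without appreciably lowering α-synuclein, possibly because its own oxidative stress offsets the benefit. Nanomolar CDDO-TFEA does lower it after TSA. Whether your neurons behave alike needs testing, so please add these steps.

1. Treat separate astrocyte and neuronal cultures for 8 hours with 1, 10 or 50 µM tBHQ, or 5, 50 or 250 nM CDDO-TFEA.
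2. Measure Nrf2 activation by SRXN1 qPCR in the astrocytes, since repressed neurons will not respond.
3. Measure the stress transcript JUN in neurons, and count survivors in sister wells at 24–48 hours.
4. Compare the compounds at equal SRXN1 induction, and take forward an effective dose that neither raises JUN nor kills neurons.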